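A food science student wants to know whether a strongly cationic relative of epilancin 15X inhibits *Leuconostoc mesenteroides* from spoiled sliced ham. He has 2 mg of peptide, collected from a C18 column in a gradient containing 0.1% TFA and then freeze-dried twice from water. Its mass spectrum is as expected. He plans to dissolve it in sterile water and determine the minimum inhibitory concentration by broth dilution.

**1. Why might his plan mislead him?**

Trifluoroacetate remains paired with the peptide despite repeated drying from water. Amounts harmless to the bacteria can still make an epilancin seem far less active.

**2. What should he do first?**

He should lyophilize it from 2 mM HCl three or more times, driving off TFA and leaving the chloride salt. Only afterward should he add water and measure the concentration.

**3. Is an improvement certain?**

No. The evidence is limited to epilancin 15X, so he should compare both salts at equal molarity, with replicates, looking for more than a twofold difference.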